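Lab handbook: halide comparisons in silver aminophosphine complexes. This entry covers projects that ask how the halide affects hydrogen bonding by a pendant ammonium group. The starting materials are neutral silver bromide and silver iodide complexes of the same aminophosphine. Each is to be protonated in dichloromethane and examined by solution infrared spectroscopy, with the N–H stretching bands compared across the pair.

Most people would reach for triflic acid to avoid introducing another halide. With at least one chloride relative, however, it protonates phosphorus and ejects silver even when cold, while HCl protonates nitrogen and spares Ag–P. Bromides and iodides need their own test.

1. Cool 10 mg in CD₂Cl₂ to −70 °C and add 1 equiv of 4 M HCl in dioxane, because this has the closest precedent.
2. Collect ¹H and proton-decoupled ³¹P spectra up to −50 °C. Warming that far can resolve splitting, but the chloride product reportedly deteriorates beyond it.
3. Require N–H plus a new silver-split phosphorus signal. A phosphorus singlet and a roughly 500 Hz proton doublet indicate silver loss, so discontinue the recipe for that compound.
4. Treat HCl samples as possibly mixed-halide, since chloride may bind or exchange. HBr and HI are worth trying for matched samples, but chloride's success establishes no general anion rule.
5. Put each matched sample through steps 2 and 3, and compare only those that pass, using an infrared cell held at −50 °C or colder.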